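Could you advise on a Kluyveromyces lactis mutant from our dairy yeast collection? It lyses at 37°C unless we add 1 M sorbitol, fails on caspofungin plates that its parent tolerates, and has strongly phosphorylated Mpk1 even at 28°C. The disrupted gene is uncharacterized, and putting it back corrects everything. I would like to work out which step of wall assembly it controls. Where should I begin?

Begin by checking whether the wall is weak at all. Trapped glycerol can raise turgor enough to strain even a reinforced wall. Sorbitol then relieves the pressure, and caspofungin blocks the reinforcement. Restoring the gene would cure either problem.

1. Suspend washed log-phase mutant and parent cells in water at an A600 near 0.7. Add Zymolyase 20T to 150 µg/ml and follow A600(t)/A600(0), including tubes without enzyme to reveal lysis from water alone.
2. Assay intracellular glycerol in unstressed cultures and divide by culture density. Include an fps1Δ strain, which lacks the export channel.
3. Remove glycerol synthesis in the mutant, then retest all three phenotypes. Saccharomyces cerevisiae needs both GPD1 and GPD2 deleted, so check which counterparts your species carries.

Pursue wall assembly if digestion is fast, glycerol is normal and the phenotypes persist. Slow digestion, high glycerol and rescue point to glycerol homeostasis. Require agreement, since remodeling can make defective walls resist digestion. This reasoning rests on one S. cerevisiae background, so verify that your controls behave as expected in K. lactis.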